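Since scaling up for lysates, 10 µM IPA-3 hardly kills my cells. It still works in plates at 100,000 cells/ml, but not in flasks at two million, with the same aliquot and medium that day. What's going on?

Most likely each cell in the dense culture is getting less IPA-3. At twenty times the density, the supply falls from 100 to 5 fmol per cell. IPA-3 is also a reactive disulfide, which cellular thiols, including those released into the medium, can consume and inactivate. Crowded cells may also cycle more slowly and resist death, but I'd put that second.

The safest fix is to treat at 100,000 cells/ml in a larger volume, then pool and pellet. Ten million cells needs 100 ml, spread across large flasks at a similar medium depth. Harvest at about two hours for phospho-PAK blots, because total PAK falls as cells die.

To confirm, test 10 µM at 100,000, 500,000 and two million cells/ml in one plate, with matched DMSO controls. IPA-3 fluoresces in cells, so compare uptake after one hour by flow cytometry of unstained samples (405 nm excitation, 450 nm emission), subtracting the DMSO signal. Expect dense cells to be dimmer. Also incubate IPA-3 for an hour or two with dense cells and in cell-free medium, then put both supernatants on sparse cells. Loss of killing only after contact with dense cells points to depletion or inactivation. If dense cells die in the plate, check mixing in the flasks.

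If the volume is impractical, retitrate at an intermediate density and check PAK autophosphorylation. Don't simply use twenty times more, which risks precipitation and nonspecific toxicity. Since IPA-3 can also kill through redox stress, confirm with an unrelated PAK inhibitor such as FRAX597. Test the inactive relative PIR-3.5 in your line before relying on it, as it can be more toxic than IPA-3, notably in HL-60. If it kills, don't subtract that as background or conclude that IPA-3 acts off-target.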